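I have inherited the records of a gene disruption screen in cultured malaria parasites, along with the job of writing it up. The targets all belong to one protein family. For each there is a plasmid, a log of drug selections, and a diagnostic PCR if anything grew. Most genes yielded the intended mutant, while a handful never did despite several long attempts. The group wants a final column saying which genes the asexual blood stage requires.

My first impulse is to write "likely essential" beside the handful. But an empty dish could mean either that the mutant dies or that the construct never integrated usefully. The repeats only help with bad luck, since each reused the same design at the same locus.

So I need f, the failure rate for dispensable genes. About one in six is a starting guess with little evidence behind it, and I should replace it using any known dispensable targets in our records. Multiplying f by the number of genes screened will show whether technical trouble alone could explain my handful.

I also need p, the plausible share of essential genes. Assuming those always fail, the chance that a failure is essential is p / [p + (1 − p)f]. That comes to about 80% at p = 0.4, but only about 25% at p = 0.05. If these relatives cover for one another, most of my failures could be dispensable.

That decides the column. Each failure goes in as "Undetermined (no integrants recovered)" until independent genetics says otherwise.

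Then I will look for verified published knockouts. I will list genome-wide predictions separately and read knockdown phenotypes cautiously, because both can suggest a requirement that deletion does not bear out.

For what remains, I will request DiCre excision of the functional region, with PCR confirmation, a check for protein loss where possible, and about four cycles of growth against mock treatment. A verified loss that stops proliferation earns "Essential", ideally backed by independent clones or, outside the secretory pathway, by knocksideways. A verified mutant that keeps growing earns "Dispensable in vitro", with the type of evidence stated and any slowing reported alongside.

Whatever we cannot test stays undetermined and is left out of the essential count. I must also note that none of this covers other life stages, other culture conditions or combined losses.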